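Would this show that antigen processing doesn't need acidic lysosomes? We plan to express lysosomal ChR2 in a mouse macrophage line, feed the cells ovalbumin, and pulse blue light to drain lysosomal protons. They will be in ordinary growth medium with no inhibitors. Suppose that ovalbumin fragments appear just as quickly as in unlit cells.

No, because you would have inferred the pH change from what a channel conducts, in a membrane that also pumps. A cation leak may relieve the electrical load on a proton pump enough for pumping to outweigh the loss.

That could be why ChR2 acidifies lysosomes in HEK293T cells. Your macrophages also have active V-ATPase, so I would suspect the same, though it needs checking. You might dismiss a requirement for acid that you never removed.

Proton permeability doesn't settle the direction: in HEK293T cells, ChR2 alkalinises only with the pump blocked. Load 10 µg/ml pHrodo Red dextran for six hours, chase for one, and stimulate at 488 nm. Brightening means acidification, and reversal by bafilomycin would implicate V-ATPase. For a drug-free rise, try lysosomal NpHR3.0 at 594 nm, and confirm that lysosomal pHluorin brightens in your macrophages before repeating the digestion.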